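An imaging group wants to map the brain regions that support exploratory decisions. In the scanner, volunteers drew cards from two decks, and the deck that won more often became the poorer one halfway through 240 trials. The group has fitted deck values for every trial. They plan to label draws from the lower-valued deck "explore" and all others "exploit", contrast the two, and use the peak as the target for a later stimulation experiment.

A map made from these labels could direct stimulation at a region involved in habit.

**1. How would habit get into the contrast?**

Many "explore" trials will be draws from the formerly good deck after it turned poor. Someone repeating a well-practised choice earns that label just as someone investigating does. Discarding draws until the values have settled leaves the mixture intact, since the urge to repeat can last dozens of draws longer.

**2. What should be modelled before mapping?**

Give each deck a trace H, initially zero, updated by H ← H + η(c − H), with c equal to 1 if drawn and 0 otherwise. Fit P(old deck) = logistic(βΔQ + κΔH) to the full session, taking value and trace differences as old minus new. Estimate η so that slow habits can be captured. Then include the chosen-minus-unchosen trace alongside the labels in the imaging model.

**3. When can the peak be attributed to exploration?**

The adjustment is not validated, so first simulate habit-driven and randomness-driven players on this schedule. If the analysis confuses them, or the trace and label regressors largely overlap, describe the peak as related to lower-value choice and keep both explanations open.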